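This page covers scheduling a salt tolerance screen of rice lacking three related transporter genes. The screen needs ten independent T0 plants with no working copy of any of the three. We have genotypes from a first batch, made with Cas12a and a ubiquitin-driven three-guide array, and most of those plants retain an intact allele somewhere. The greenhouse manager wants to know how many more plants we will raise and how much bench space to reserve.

Complete knockout frequency in rice depends heavily on construct architecture, and compact arrays can edit poorly despite Cas12a's self-processing, a strong promoter and terminal ribozymes.

1. Before booking space, rebuild with hammerhead and HDV ribozymes around every crRNA, in a Pol II cassette separate from the nuclease. Neither feature suffices alone.
2. Compare both builds using identical spacers and at least 30 lines each, because results differ between labs.
3. Budget 10/f plants plus a margin, where f is the better build's fully biallelic fraction, since only those plants qualify.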